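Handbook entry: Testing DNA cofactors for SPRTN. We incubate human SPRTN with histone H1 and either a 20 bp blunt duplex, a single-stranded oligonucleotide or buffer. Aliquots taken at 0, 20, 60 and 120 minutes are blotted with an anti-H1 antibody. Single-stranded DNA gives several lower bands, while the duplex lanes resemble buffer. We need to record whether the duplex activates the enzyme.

1. Record the blot as inconclusive. Short blunt duplexes mainly trigger removal of about 2 kDa from H1's C-terminus, and the remainder can look intact. The single-stranded control only proves that deeper cuts show.
2. Repeat with Cy5 on a cysteine at H1's extreme C-terminus, so clipping removes the signal. Remove free dye, which obscures peptides.
3. Run a Tris-Tricine gel, keep the front on, and scan before staining, because tiny peptides are easily lost.
4. Score activation if any product, however small, accumulates above no-DNA and no-enzyme controls.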